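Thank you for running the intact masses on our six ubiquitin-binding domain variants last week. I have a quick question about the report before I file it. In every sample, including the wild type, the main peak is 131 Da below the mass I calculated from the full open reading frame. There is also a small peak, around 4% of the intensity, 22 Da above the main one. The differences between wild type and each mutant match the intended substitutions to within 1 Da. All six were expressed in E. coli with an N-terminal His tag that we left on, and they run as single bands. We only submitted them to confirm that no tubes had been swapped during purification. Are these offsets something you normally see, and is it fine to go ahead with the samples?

Yes, both offsets are routine, and it is fine to go ahead with the samples.

1. The 131 Da loss is removal of the initiator methionine. E. coli methionine aminopeptidase does this efficiently when the second residue is small, such as glycine, alanine or serine, as it is in many His-tagged constructs. The tag and the domain are otherwise intact.
2. The small peak 22 Da higher is a sodium adduct, in which sodium replaces a proton during ionization. It comes from traces of salt, and 4% is unremarkable, so no further cleanup is needed.

Because every mutant differs from wild type by the intended amount, there is no sign of a tube swap. The only exception would be two variants with masses identical or within about 1 Da, such as the same substitution at different positions, which this measurement cannot distinguish. If you have such a pair and a reason to doubt those tubes, peptide mapping by MS/MS would settle it.

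When you file the report, note that the observed masses match the expected sequences without the initiator methionine, and use those values as the reference for future preparations.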